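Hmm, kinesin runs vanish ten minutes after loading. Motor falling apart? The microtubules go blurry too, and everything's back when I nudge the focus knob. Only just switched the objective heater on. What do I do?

That's focus drift, almost certainly from the objective warming up. Your motor is fine: refocusing wouldn't bring back broken kinesin, and the microtubules blur along with it. The objective expands as it heats, and a few hundred nanometers of defocus is enough to lose single molecules.

Leave the heater on at your working temperature and give it 30 to 60 minutes to settle. The controller will reach its set point well before the whole objective does, so judge by the image. Keep the motor stock on ice meanwhile, then focus on a spare chamber of microtubules or stuck beads and leave it for ten minutes. If it stays sharp, load a fresh chamber with freshly diluted motor and carry on.

Use the hardware focus lock if you have one. If you need data right away without it, take one- or two-minute movies and refocus on the microtubules between them. Bear in mind that kinesin speeds up with temperature, so don't pool velocities from the warm-up with later ones.

If it still drifts after an hour, the pattern tells you what to change:

- If drift restarts with each new slide, the sample is arriving cold. Bring slides and buffer to working temperature, and allow two or three minutes on the stage before recording.
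- If focus wanders back and forth, suspect heater cycling or a draft. Check that the collar and sensor are snug, and close the enclosure or shield the stage from the air conditioning.
- If it creeps steadily or jumps when you add solution, the slide is probably moving. Seat it flat, clip it down, and seal the chamber ends after the final loading.

Next time, switch the heater on before you start preparing buffers and chambers, and keep the immersion oil near working temperature, so everything has settled by the time you're ready.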